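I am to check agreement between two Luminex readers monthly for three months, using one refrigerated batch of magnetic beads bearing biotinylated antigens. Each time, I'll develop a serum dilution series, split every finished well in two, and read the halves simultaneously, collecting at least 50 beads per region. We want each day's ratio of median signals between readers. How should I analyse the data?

Unequal splitting is the obvious worry, but a median over 50 beads doesn't depend on the volume transferred.

What catches my eye is the long wait, during which a preparation can turn into something else. An amino metabolite from beetles does this during purification, becoming a hydroxy compound that gets mistaken for an enzyme's product. My antigens could change too. Weeks at 4°C can move bead signals up or down, probably through protein instability, so comparing antibody levels across months would call for single-use aliquots frozen at −80°C.

But each of my ratios comes from a single well. Whatever has happened to its antigen, both readers receive equally bright beads, and ageing cannot create a disagreement between them. The refrigerated batch will do. I'll calculate paired log ratios for each session, plot them against signal intensity, and report the bias and limits of agreement within the linear range.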